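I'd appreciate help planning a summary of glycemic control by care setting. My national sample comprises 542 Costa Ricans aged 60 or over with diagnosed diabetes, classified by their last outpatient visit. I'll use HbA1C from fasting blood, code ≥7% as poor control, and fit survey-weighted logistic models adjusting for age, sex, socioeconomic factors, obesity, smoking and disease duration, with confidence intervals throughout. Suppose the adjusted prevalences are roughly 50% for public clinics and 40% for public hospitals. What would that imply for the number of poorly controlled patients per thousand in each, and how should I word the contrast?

If this summary misled despite sound models, I would look first at the outcome definition. A 7% cutoff is strict for frail older people, whose targets may be nearer 8%. To erase your contrast, though, the clinics' excess would have to sit almost entirely between 7% and 8%. That is possible, but a common cutoff still gives a valid comparison of who exceeds it. Name the threshold and add an 8% sensitivity analysis.

I would also consider how people reached each setting. Referral and illness influence the last visit, which may not represent usual care. This could contribute much of a ten-point gap, so it limits causal claims while leaving the description intact.

Your figures imply about 500 per thousand clinic patients and 400 per thousand hospital patients, standardized to the same covariate mix. For actual caseloads, use the unadjusted weighted prevalences. I would write: “Among Costa Ricans aged 60 or over with diagnosed diabetes, the adjusted prevalence of HbA1c ≥7% was 50% in those last seen at public clinics and 40% in those last seen at public hospitals, a difference of 10 percentage points (95% CI X to Y), or about 100 per thousand.” With 542 people split across settings, that interval may include zero, in which case call the difference inconclusive.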